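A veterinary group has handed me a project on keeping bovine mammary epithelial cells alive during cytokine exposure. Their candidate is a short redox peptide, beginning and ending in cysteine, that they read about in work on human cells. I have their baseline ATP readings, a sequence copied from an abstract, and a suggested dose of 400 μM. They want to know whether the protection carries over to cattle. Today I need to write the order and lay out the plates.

Normally I would order the sequence as written, but that could buy me the wrong molecule. Abstracts often omit terminal caps, and suppliers leave ends free unless told otherwise. With cysteines at the ends, a peptide that protects when capped can badly injure cells when uncapped. At 400 μM I should expect damage from the default product, and I might wrongly blame the species.

I will look up the termini in the full methods, order the peptide and its serine control N-acetylated and C-amidated, and confirm Ac- and -NH2 on the certificates.

The toxicity is poorly documented and has no known threshold, so my first plate gets peptide alone at 10 to 600 μM, in both forms if available, with our intended medium, density and duration. Viability is 100 × (treated − blank)/(untreated − blank). Only doses leaving about 90% or more go forward.

Then I will add reduced, capped peptide together with the cytokines, match reductant carryover in the controls, and read membrane integrity alongside ATP.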